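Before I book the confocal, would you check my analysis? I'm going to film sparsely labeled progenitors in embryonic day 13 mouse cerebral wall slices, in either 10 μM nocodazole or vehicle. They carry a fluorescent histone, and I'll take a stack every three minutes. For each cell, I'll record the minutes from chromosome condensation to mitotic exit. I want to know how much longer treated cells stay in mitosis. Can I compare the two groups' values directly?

Yes, you can. The measurement that needs extra care in this preparation is mitoses per length of apical surface. Your dose makes that surface about 1.2–1.3 times as long, so an unchanged set of mitoses looks roughly 20% sparser. Not every lab sees the same thing, so anyone comparing such densities should measure their own treated-to-vehicle length ratio, and can multiply treated density by it as a one-axis correction.

Your readout is minutes per cell, with no length in the denominator. Moving two progenitors farther apart doesn't alter how you time either one, and multiplying their durations by an expansion factor would introduce an error.

Use the same start and end criteria in both groups, and keep temperature and illumination alike. Nocodazole can hold cells in mitosis beyond the end of a movie, so retain those cells as lasting at least the time observed. Plot the fraction still in mitosis against time since entry, keep track of which embryo each cell came from, and compare the durations unscaled.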